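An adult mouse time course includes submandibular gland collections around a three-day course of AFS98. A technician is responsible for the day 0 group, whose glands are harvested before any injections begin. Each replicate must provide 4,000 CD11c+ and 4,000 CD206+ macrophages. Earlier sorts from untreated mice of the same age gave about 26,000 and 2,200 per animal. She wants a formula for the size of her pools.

Suppose a mouse's glands hold N cells of one subset, and digestion and sorting recover a fraction e. The untreated yield is B = N × e, which her records already measure.

If treatment leaves a fraction r and recovery stays the same, m mice supply m × B × r cells. To obtain C cells with safety factor S, she therefore needs m ≥ C × S ÷ (B × r). Both subsets must satisfy this, so the larger rounded-up answer applies.

After CSF1R blockade, r can differ between subsets. It is small for CD11c+ cells, while labs obtain mixed results for CD206+ cells, so anyone collecting dosed glands should measure both in a pilot.

Her glands are collected before dosing, however, so r equals 1 for both. The expression reduces to the ordinary m ≥ C × S ÷ B. With S = 1.5, the CD11c+ requirement is 6,000 ÷ 26,000, or one mouse, and the CD206+ requirement is 6,000 ÷ 2,200, or three. She can proceed with three mice per replicate.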